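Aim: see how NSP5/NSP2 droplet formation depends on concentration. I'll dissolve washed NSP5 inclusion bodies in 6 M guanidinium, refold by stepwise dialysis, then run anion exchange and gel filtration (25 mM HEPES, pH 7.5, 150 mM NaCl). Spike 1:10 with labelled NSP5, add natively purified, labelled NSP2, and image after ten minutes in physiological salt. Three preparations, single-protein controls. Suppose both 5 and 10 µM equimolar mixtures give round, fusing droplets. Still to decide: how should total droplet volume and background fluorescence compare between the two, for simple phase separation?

In simple phase separation, protein above the saturation concentration enters droplets, while the concentrations within both phases stay fixed. Could aggregates or bacterial nucleic acid be driving this instead? Washing, anion exchange and gel filtration should remove most of both, round, fusing droplets argue against precipitation, and the NSP5-only control would reveal condensation without NSP2. That makes contamination an unlikely explanation.

Treating the equimolar mixture as one component, I expect about the same background fluorescence at 5 and 10 µM, with identical labelling fractions and imaging settings. Total droplet volume should scale with the excess over saturation, so it should more than double. For an illustrative threshold of 2 µM, it would rise by 8/3, or about 2.7-fold.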